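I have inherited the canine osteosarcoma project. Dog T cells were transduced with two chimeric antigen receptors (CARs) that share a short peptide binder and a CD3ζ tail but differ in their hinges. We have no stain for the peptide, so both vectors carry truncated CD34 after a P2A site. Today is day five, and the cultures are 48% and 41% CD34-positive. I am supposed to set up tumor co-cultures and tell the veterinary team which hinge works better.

I should blot both cultures for CD3ζ before matching them on CD34. The marker tells me which cells were transduced, but it can be plentiful while one construct leaves almost no CAR protein. I would then blame a hinge for a missing receptor. Nobody knows how often that happens, so I need to look.

I will wash and lyse about five million cells per culture, plus untransduced cells from the same dog, and load equal protein on a reducing gel. My antibody must recognize the cytoplasmic region of both canine CD3ζ and the version in our CAR. Native CD3ζ should appear near 16 kDa, with a heavier CAR band only in transduced lanes.

For a rough comparison, I will divide each unsaturated CAR signal by GAPDH and then by 0.48 or 0.41. Similar values let me match the cultures with untransduced cells, although they will not prove surface display. If one CAR is barely visible beside good native CD3ζ, I will sequence its plasmid and retest it without the marker cassette before judging its hinge.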